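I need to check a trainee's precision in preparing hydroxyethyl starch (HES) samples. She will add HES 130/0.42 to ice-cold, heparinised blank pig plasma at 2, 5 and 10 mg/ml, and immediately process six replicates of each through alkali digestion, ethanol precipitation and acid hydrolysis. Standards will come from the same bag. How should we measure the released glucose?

The customary enzyme recognises just the unsubstituted form, and such narrow detection undercounts when samples differ chemically from their reference. An antiserum to a protein's tail, for instance, can miss that protein once the tail is tagged.

For HES, the trouble requires a change in substitution. Inside a pig it rises mostly during the 30-minute infusion, probably because lightly substituted material goes first, leaving total-glucose results roughly 15–30% above enzymatic ones from infusion's end through four hours.

Our starch, chilled and processed at once, stays undegraded and matches its calibrator. We will neutralise, run the ordinary enzymatic assay against identically treated standards, and calculate her coefficient of variation at each level.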